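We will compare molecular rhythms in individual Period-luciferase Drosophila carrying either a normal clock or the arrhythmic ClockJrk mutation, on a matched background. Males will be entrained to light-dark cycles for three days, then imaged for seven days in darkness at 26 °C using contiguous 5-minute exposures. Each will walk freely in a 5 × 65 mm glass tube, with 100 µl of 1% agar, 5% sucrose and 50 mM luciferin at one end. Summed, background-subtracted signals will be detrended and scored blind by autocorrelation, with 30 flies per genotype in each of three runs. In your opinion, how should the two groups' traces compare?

The light from each fly reports luciferase made under period control. In a normal clock, CLOCK and CYCLE activate period transcription, and PERIOD and TIMELESS later repress it, producing a daily cycle that continues in darkness. ClockJrk truncates CLOCK's activation domain, so period transcription stays low and stops cycling.

Since the luciferin is at one end of the tube, could a fly dim simply by wandering away from it? That would require its internal supply to rise and fall substantially between meals. However, a fly can cross 65 mm in seconds, and the agar is its only source of food and water, so it returns for many small meals each day. At 50 mM the food is heavily dosed, and ingested luciferin lasts for roughly hours, smoothing over the gaps. Feeding does have a daily pattern in normal flies and could slightly alter the waveform, but this should be small beside the severalfold swing in period transcription. Irregular meals in the mutants would add noise without a consistent 24-hour repeat. Free movement should therefore leave the comparison intact.

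Summing the signal captures the fly wherever it walks, and detrending removes the slow decline in brightness over the week. Seven cycles and 90 flies per genotype give ample scope to distinguish the groups by autocorrelation.

Most normal-clock flies should show oscillations of about 24 hours, initially peaking during the subjective night, with autocorrelation peaks near 24 and 48 hours. Their amplitude will probably fall over successive days as the peripheral clocks that supply most of the light damp or drift apart. ClockJrk flies should give dimmer, essentially flat traces with irregular fluctuations, and few should score as rhythmic.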